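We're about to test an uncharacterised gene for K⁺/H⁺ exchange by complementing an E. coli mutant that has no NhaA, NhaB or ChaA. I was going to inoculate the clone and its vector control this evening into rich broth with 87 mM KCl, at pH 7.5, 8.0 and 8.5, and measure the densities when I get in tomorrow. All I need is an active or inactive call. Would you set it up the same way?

A quick call from those tubes could label an active gene inactive. The potassium supplement lets the vector control grow at pH 8.0, blurring any difference, while at 8.5 both strains may fail even if your gene works. A morning reading could also precede rescue.

Drop the KCl, test at pH 8.0, and wait 24 hours. Make the broth from 10 g/L tryptone, 5 g/L yeast extract and 100 mM HEPES adjusted with Tris, avoiding NaCl, KOH and NaOH. Grow unsupplemented pH 7.0 precultures to OD600 1.0, transfer at 1%, and incubate at 37 °C.

Add two reference strains. An established K⁺/H⁺ antiporter should grow at pH 8.0, whereas a Na⁺(Li⁺)-only antiporter should fail along with the vector. All must grow at 7.0. If they misbehave, work upward from pH 7.5 towards 8.5 until they first separate.

Experience with these conditions is limited, so repeat a negative with 87 mM KCl, and verify a positive by acridine orange dequenching in everted vesicles with sodium-free KCl.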